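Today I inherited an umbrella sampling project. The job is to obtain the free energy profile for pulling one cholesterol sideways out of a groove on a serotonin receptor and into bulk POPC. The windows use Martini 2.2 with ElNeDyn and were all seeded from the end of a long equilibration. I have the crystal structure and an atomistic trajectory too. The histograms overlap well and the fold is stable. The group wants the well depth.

Good overlap tells me little about whether I am pulling cholesterol out of the right groove. The network holds the backbone and the umbrella holds the sterol, but neither holds the side chains. If an aromatic turned into the membrane during equilibration, every window inherited it.

I will list the bulky residues around the groove and measure x, from each outermost bead to a core backbone bead, in every window. The mapped crystal gives me x₀. I will only call a lasting outward flip artificial if the experimental and atomistic evidence consistently places that residue inward.

If I find one, I will rebuild the windows from the correct orientation and keep ½k(x − x₀)² active through equilibration and sampling in all of them. My first k will be RT/σ², where σ is the atomistic standard deviation. I must tune it against orientation, never well depth. Then I will confirm x and report both profiles.

Evidence on how often this happens is thin. If my distances already match the reference, I will keep the existing windows.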